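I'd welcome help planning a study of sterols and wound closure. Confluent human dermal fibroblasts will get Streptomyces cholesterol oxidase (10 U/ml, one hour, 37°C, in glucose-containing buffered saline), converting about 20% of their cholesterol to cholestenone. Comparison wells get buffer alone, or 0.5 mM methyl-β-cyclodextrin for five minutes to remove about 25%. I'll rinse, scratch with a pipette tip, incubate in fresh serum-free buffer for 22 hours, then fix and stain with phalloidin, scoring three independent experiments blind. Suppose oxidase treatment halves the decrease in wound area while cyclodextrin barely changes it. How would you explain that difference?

I first ask what separates the two treatments, given that both remove a similar amount of cholesterol. The oxidase leaves cholestenone behind, but it also makes one hydrogen peroxide per sterol oxidised. Could that slow the cells? With roughly 100,000 cells containing a few nanomoles of cholesterol, I estimate around a micromolar in half a millilitre, generated over an hour. Fibroblasts readily clear that, especially with glucose supporting NADPH supply. Lasting impairment would probably need tens of micromolar or more, so peroxide is an unlikely explanation.

Enzyme could also survive the rinse. Most will be washed away, and any active remainder would mainly make more cholestenone, with a trickle of peroxide. That could raise the effective dose without introducing a different mechanism.

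I then wonder whether the matched cholesterol loss stays matched. Cyclodextrin-treated cells can replenish their plasma membrane from internal stores and synthesis over 22 hours. Oxidase-treated cells can also make cholesterol, but still contain cholestenone, with no serum acceptors to carry it away. The comparison therefore rules out the initial loss as a sufficient cause, although the recovery may differ.

My explanation is that cholestenone persists in the membranes and impairs migration, whereas brief cholesterol depletion is tolerated and repaired. With a ketone replacing the hydroxyl, it orders lipids less well and flips between leaflets more readily, plausibly disturbing protrusion and adhesion. Proliferation should contribute little in serum-free buffer. Measuring both sterols at 22 hours and loading cholestenone directly would test this explanation.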